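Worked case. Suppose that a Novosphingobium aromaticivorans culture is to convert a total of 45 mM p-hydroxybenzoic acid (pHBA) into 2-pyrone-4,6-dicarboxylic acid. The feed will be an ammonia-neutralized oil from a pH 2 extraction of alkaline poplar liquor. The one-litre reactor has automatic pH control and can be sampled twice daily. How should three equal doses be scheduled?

Consider what else each dose contains. When mixed acids are neutralized together, all of them contribute counterions. Spacing the doses gives cells time to clear the substrate, but surplus ions keep accumulating.

Here the oil may bring four ammonium ions per pHBA, probably because other acids accompany it. Allowing a provisional 0.6 for pH control, each 15 mM dose adds about 70 mM ammonium. The second already crosses the roughly 100 mM at which conversion deteriorates, and the resulting slowdown could be misread as a need for longer intervals.

A workable schedule requires a cleaner feed. Extract with ethyl acetate at pH 5.5, verify recovery, back-extract into plain water, and concentrate to about 75 mM before neutralizing. Measure ammonium per pHBA. At 1.1, all three doses together give 45 × (1.1 + 0.6), or about 77 mM. Then give each dose when residual pHBA falls below 5 mM, so that the reactor stays under 20 mM.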